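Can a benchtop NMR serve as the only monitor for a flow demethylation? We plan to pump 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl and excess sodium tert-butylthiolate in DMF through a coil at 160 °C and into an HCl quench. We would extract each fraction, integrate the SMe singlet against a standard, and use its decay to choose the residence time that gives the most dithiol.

A vanishing SMe singlet shows that the methyl groups are gone, but it doesn't tell you how many sulfurs remain, whereas the molecular mass does. That matters because, in a flask at 160 °C for an hour, your reagents and quench give chiefly 2,8-bis(corannulyl)dibenzothiophene, which has just one sulfur. Your monitor would score that as complete success. The aromatic coupling pattern won't warn you either, as it is common to the dithiol, disulfide and dibenzothiophene.

The outcome in a coil isn't established, so begin by pairing each residence time with a high-resolution MALDI spectrum of the quenched fraction. Subtract from the substrate's exact mass 28.031 for the dithiol, 30.047 for the disulfide and 62.019 for the dibenzothiophene. Isolate the product at your preferred setting and examine it by high-field NMR to guard against assigning a fragment ion.

If you find ring closure, faster flow or a cooler coil is worth trying first, though it may not help. Choose the setting by the amount of verified two-sulfur product you isolate, and use the benchtop instrument to track conversion.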